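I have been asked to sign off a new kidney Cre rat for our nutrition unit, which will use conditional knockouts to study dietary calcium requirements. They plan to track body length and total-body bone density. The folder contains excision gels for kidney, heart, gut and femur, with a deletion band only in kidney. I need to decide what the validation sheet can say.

A negative excision result applies only to the tissue sampled, and limbs and spine have different embryonic origins. In mice, γGT-Cre can recombine in spine while long bone stays negative. I have no evidence that this rat does likewise, but its femur cannot tell me, and both planned readouts include the backbone. I will test vertebrae and cord from several knockouts, X-ray their spines for wedging or fusion, and compare tails with controls. If the spine shows deletion, the sheet will warn that neither readout can simply be credited to the kidney.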